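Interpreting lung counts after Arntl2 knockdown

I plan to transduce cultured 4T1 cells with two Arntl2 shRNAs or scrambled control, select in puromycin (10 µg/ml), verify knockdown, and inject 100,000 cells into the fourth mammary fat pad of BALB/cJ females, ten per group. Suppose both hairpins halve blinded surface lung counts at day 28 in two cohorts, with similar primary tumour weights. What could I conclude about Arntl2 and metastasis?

The fat pad assay relies on cells that grow in an immunocompetent host, leave the primary tumour and form visible lung nodules within weeks. The 4T1 line has these properties: it came from a BALB/c mammary tumour, is syngeneic with the recipients and routinely metastasises by day 28. Knockdown therefore has a working metastatic process to disrupt.

One concern is that life in culture has changed the cells' dependence on Arntl2. However, all three groups share that history and the same puromycin selection, so it cannot by itself explain a difference between them. Reversing the effect in spontaneous tumours would require Arntl2 to play an opposing role there, and nothing given suggests this. Culture history limits how far the finding can be generalised, but leaves the comparison sound. Selection could mislead if it left only a few founder clones, but that is unlikely with reasonably transduced pools and two concordant hairpins.

Another concern is that the hairpins act on other genes or simply make the cells less fit. Two different sequences are unlikely to share an off-target effect that halves metastasis, and a general growth defect of that size should also show in primary tumour weights. Rescue with hairpin-resistant Arntl2 would strengthen the attribution, although the result is interpretable without it.

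The supported conclusion is that Arntl2 in the tumour cells promotes spontaneous lung metastasis in the 4T1 model, with knockdown roughly halving visible metastases without a detectable effect on primary tumour weight. Surface counts do not identify the affected step, since reduced escape, survival, seeding or outgrowth could each lower them. Tail vein injection and lung histology would help locate that step, while extension to spontaneously arising or human tumours would need separate evidence.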